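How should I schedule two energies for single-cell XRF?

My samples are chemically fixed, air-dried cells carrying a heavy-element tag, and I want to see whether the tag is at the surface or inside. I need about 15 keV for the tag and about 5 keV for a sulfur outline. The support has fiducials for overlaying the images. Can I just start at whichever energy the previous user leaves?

Start at 15 keV, map the tag in every cell, and leave 5 keV until last, keeping its dwell short. Fixing and drying do not guarantee a stable size, and cells can contract under the softer beam, possibly from its higher dose. If you outline first, a surface tag may end up within a boundary the cell no longer fills, which mimics uptake. Your fiducials track movement of the support, so they cannot undo that. Not every lab sees this, so compare micrographs of a spare cell before and after a 5 keV scan.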